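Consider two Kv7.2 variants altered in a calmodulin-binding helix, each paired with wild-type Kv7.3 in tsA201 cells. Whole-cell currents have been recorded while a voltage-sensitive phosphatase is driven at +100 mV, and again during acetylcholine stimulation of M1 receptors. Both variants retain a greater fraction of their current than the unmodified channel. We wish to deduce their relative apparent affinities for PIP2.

In a simplified one-site model, occupancy at PIP2 level P is P/(P + K), where K = koff/kon. Slowing unbinding, and binding even more, raises K while delaying both depletion responses. Resistance therefore cannot establish direction.

Steady current density, however, is proportional to occupancy. If coexpressed PIP5K raises PIP2 to saturation, then

F = density with PIP5K / basal density = 1 + K/P.

Measure both means at +40 mV. Given normal surface expression and complete rescue, larger F implies lower apparent affinity, whatever the decay speed. Slow exchange remains hypothetical and gating also contributes, so verify by diC8-PIP2 titration.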